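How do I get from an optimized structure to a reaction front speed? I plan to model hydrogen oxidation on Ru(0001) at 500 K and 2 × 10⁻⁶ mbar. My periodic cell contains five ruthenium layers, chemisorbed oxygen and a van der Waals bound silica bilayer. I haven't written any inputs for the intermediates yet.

Notice that your model has a layer with no bonds to locate it. Such a layer may follow the reacting atoms or be held by distant regions, and whichever behavior you allow gets built into the energies.

Pinning silica sideways can add around 0.7 eV to the OH + H barrier, seemingly by misaligning it with a ring center, yet it accelerates water escape. One calculation could thus give you a false bottleneck.

Prepare two sets of inputs from your structure, neither with a frozen film. One has all silica coordinates free, and the other has only z free, with x and y at their starting values. In each, find the reaction barriers and those for entry and escape through both layers, then solve for the front speed separately. At your pressure, expect hydrogen entry to matter and the registry-sensitive water steps to matter little. Check by scaling each step's forward and reverse constants together.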